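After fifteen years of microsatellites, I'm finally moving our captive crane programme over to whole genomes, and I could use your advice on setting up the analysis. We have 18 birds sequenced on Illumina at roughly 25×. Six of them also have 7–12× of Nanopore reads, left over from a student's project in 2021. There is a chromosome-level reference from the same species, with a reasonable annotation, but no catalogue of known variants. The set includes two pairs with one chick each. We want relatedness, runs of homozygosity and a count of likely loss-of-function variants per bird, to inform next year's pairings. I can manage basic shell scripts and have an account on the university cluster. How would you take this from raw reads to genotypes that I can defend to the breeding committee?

I'd genotype all 18 birds from Illumina alone. At 25× you have plenty, and adding older Nanopore reads to six would make birds less comparable. Such shallow, noisy reads can also blur good Illumina calls, especially the indels in your loss-of-function counts. That may not hold for every caller or chemistry, so if you're tempted to use them, first compare Mendelian errors with and without, provided a trio bird has them. Otherwise, keep them for checking structural variants.

Trim with fastp, align with BWA-MEM2, mark duplicates, then run GATK HaplotypeCaller in GVCF mode and genotype jointly. Without known variants, skip recalibration and use GATK's recommended hard filters. Bcftools is a good, simpler alternative. Test one chromosome first.

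Mask genotypes with quality below 20, depth below 10 or over twice that bird's mean. Keep biallelic autosomal sites outside repeats, called in at least 90% of birds, excluding Z and W.

Your two trios are your best defence. Confirm parentage, then report Mendelian errors before and after filtering, and check identities against the studbook and your microsatellites.

Estimate kinship with KING, cross-checking with NgsRelate because inbreeding biases it. Use bcftools roh and report the fraction of the autosomes in runs over 1 Mb. Annotate with SnpEff, count heterozygous and homozygous loss-of-function variants separately, and inspect any that affect a decision in IGV. Those homozygous in every bird often reflect reference or annotation errors.

Base pairings mainly on kinship, using shared loss-of-function variants as a tiebreaker, since their effects are only predictions.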